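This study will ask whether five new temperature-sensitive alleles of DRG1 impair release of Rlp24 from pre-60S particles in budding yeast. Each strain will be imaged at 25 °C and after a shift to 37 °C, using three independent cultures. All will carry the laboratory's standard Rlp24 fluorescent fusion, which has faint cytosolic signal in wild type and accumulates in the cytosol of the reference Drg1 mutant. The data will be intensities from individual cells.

The primary outcome will be cytosolic Rlp24 fluorescence. A substrate fusion needs replacing when it fails to reveal retention, as happens in Arabidopsis root meristems, where bright cytosolic RPL24C-YFP declines after loss of the OPNR complex. The present fusion is already known to accumulate when Drg1 is defective. Its modest baseline signal is therefore no obstacle, and the conventional interpretation holds.

Wild type and the reference mutant will accompany every session. Growth phase, duration of the temperature shift and acquisition settings will be matched. An analyst blind to genotype will segment the cells, exclude nuclei and vacuoles, and subtract background from mean cytosolic intensity.

Cell values will be averaged within each culture, and cultures will be the units of replication. For each allele, the change between temperatures will be compared with the corresponding wild-type change, with confidence intervals adjusted for five comparisons. Sessions in which the reference mutant fails to respond will be repeated.

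Alleles with a cytosolic increase reliably greater than that of wild type will be classified as impairing Rlp24 release.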